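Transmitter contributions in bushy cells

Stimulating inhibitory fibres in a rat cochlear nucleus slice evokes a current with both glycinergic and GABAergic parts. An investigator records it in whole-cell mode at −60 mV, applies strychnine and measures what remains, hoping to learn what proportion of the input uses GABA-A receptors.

Compare slope conductances from current-voltage curves measured in each cell. The two components can reverse 10–15 mV apart and up to about 30 mV below calculated ECl, so one holding potential may conceal either. Evoke responses from −105 to +15 mV before and during strychnine, correcting voltages for junction potential and series resistance. The surviving, gabazine-sensitive curve is GABA, and the difference curve is glycine. From their slopes at −60 mV, calculate g_GABA/(g_GABA + g_gly). Reports of this separation conflict, so check whether your curves cross zero together.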